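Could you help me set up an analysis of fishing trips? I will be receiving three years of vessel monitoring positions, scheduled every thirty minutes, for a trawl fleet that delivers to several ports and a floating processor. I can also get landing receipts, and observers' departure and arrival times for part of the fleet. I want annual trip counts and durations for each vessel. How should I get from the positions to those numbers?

Plan around port calls that leave no position in port. Among North Pacific pollock vessels on your reporting schedule, about one trip in eight can have no in-port record at one end. Silent transmitters are the leading explanation, though misplaced zones and quick stops may contribute. Cutting at polygons misses some calls altogether, joining two trips into one that can look more than twice as long.

1. Give every port and the processor a zone. Use a 10 nautical mile radius where boats approach only to call, and shrink it near fishing grounds or passing traffic.
2. Spend most of your effort finding hidden calls. Combine distance from port, speed and time between records, tuning thresholds port by port. Keep a trip whole if a gap is too short for a detour to any delivery site.
3. Take missing end ports from receipts, after checking their dates. If reaching the stated port needs an impossible speed, such as over 14 knots for a 12-knot boat, use the port nearest the last record before the gap.
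4. Carry each trip to the dock. Extrapolate linearly across small zones. For large zones, add the mean boundary-to-dock time from gap-free tracks, separately for each port and direction.

Pollock durations obtained this way generally agree with observer records fleet-wide, but the method has not been tested against polygons alone. Flag trips under about 12 hours, whose durations appear biased, and review gaps over four hours, possible brief stops and processor moves.

Check your own fleet against the observer times, since landing dates are too coarse. Compare reporting intervals at missed or mistimed calls with the rest. Errors in long silences call for gap rules. Errors during punctual reporting call for corrected zones or, for brief stops, more frequent positions.

Settle for plain polygons only if they catch nearly all calls and match durations within an hour, allowing for dock travel. Otherwise, use all four steps.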